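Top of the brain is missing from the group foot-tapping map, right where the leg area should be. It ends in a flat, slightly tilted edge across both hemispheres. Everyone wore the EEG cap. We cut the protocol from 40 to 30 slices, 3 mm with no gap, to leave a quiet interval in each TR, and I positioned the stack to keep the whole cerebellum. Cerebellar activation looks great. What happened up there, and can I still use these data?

The vertex almost certainly fell outside your slices. Thirty 3 mm slices cover 90 mm, too little for both the whole cerebellum and the top of most brains. The flat, tilted edge is the boundary of the stack, whereas cap artefacts would be local and superficial.

SPM analyses only voxels present in everyone, so one low stack can trim the whole group map.

1. Overlay each person's raw mean EPI on their T1, then check their first-level mask.nii over the paracentral lobule.
2. If the area was acquired but masked out, lower the masking threshold from 0.8 to about 0.3, add an explicit brain mask and refit.
3. If only a few people lack it, analyse that region in the rest and report the reduced sample.
4. If most lack it, as I expect, it can't be recovered, and you need to rescan for leg motor cortex.

The cerebellar results and other fully covered regions remain usable. State the coverage, and treat clusters touching the edge cautiously.

Next time, aim for 130 to 140 mm. Multiband 2 would allow about 44 slices while keeping the quiet interval, subject to your cap's approved sequences and RF limits. Otherwise, use 4 mm slices with a small gap or a longer TR, and check the vertex on a short test EPI.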